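## One Ift88 copy is not enough in muscle stem cells

When you delete Ift88 conditionally to study cilia, it is usual to assume that one copy is enough and to use Cre-positive flox/+ littermates as controls. In adult mouse muscle stem cells, however, losing one copy reduces ciliation to a level between wild type and knockout. Strength recovery after injury is also intermediate. These cells appear sensitive to Ift88 gene dosage, although whether the partial cilia loss itself causes the force deficit isn't established.

Full knockouts recover less force than wild-type controls. Because heterozygotes are intermediate, using them as controls or pooling them with wild type shrinks the apparent knockout effect.

This holds in young male Pax7-CreERT2 mice given tamoxifen at 8 weeks, for ciliation on isolated myofibers and for force within 14 days of gastrocnemius notexin injury. Whether one copy suffices in females, aged mice, later recovery, other injuries or other cell types isn't established, so check before relying on it there.

## Choosing controls for an Ift88 cross

Start with tamoxifen-treated, Cre-positive Ift88 +/+ littermates as controls, and keep heterozygotes as a separate partial-loss group.

To check the design, isolate uninjured myofibers from at least four tamoxifen-treated, Cre-positive mice each of +/+, flox/+ and flox/flox. Stain for PAX7 and detyrosinated tubulin, score stem cell ciliation blind, and compare per-mouse values. Clear cilia loss in knockouts relative to +/+ confirms that the deletion worked. Then see where heterozygotes fall, both in ciliation and in tetanic force at 7 and 14 days after injury, normalized to each mouse's pre-injury baseline.

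Pooling remains reasonable if, in your system, heterozygotes closely match +/+ in both ciliation and force recovery while knockouts lose cilia. If heterozygotes are lower, or the comparison is imprecise, keep them out of the control group.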